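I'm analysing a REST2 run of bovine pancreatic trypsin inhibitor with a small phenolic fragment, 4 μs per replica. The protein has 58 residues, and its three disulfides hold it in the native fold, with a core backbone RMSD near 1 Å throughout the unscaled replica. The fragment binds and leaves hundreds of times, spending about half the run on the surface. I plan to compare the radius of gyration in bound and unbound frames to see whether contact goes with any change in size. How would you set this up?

Your planned comparison is suitable. It causes trouble with disordered proteins, whose conformations range from compact to extended. There, a ligand may capture the compact ones and leave an unrepresentative unbound set, so a separate ligand-free simulation is needed as the baseline. Your protein stays in one tightly held fold. It has no pool of extended conformations to leave behind, so you can use the frames you have.

1. Take the unscaled replica, since it samples the physical ensemble, and discard the initial equilibration period.

2. Make the protein whole across periodic boundaries. Calculate its radius of gyration (Rg) in each frame from the same protein atoms, leaving out the fragment so that its position does not enter the measurement.

3. Label a frame bound when any protein heavy atom lies within 6 Å of any fragment heavy atom, using minimum-image distances. Label the others unbound.

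4. Calculate the mean Rg of each group. Estimate each standard error by blocking, lengthening the blocks until the estimate levels off, because neighbouring frames are correlated.

5. Report ΔRg = Rg(bound) − Rg(unbound), with uncertainty √(SE_bound² + SE_unbound²). Give the bound fraction and show both distributions.

6. Repeat the calculation with a slightly tighter and a slightly looser contact cutoff, and on each half of the trajectory, to confirm that the answer is stable.

If the difference lies within its uncertainty, write that contact is accompanied by no detectable change in size. That would be unsurprising for a small, cross-linked protein. If it lies clearly outside, give its magnitude in ångströms and look at whether surface side chains or the termini account for it. Either way, state that the result applies to this force field.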